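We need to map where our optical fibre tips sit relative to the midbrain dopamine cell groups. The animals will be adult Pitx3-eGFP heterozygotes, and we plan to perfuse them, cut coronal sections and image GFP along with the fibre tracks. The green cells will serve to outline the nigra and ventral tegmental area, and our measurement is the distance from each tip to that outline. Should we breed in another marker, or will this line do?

This line will do. In adult mouse midbrain sections, virtually every TH-positive dopamine neuron carries Pitx3-eGFP, which is the coverage an outline needs.

Extra care is called for when these mice are used to obtain a pure dopamine sample or subtype counts by dissociation and sorting. Cells with little dopamine transporter can then dominate the sequenced population, and around half of those cells have no detectable dopamine machinery. You are drawing a regional boundary in fixed sections, so recovery through a sorter never enters the measurement. Some green cells in tissue do lack TH, but your distances do not rest on the identity of each cell. Requiring a transporter-driven reporter as well could leave out dopamine neurons that belong within the boundary.

Collect serial sections through each track, and use an anti-GFP antibody if fixation dims the signal. Keep imaging settings constant, match the sections to an atlas, and trace the labelled region by the same rule in every animal. Then measure from the end of each track, using GFP alone as your guide.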